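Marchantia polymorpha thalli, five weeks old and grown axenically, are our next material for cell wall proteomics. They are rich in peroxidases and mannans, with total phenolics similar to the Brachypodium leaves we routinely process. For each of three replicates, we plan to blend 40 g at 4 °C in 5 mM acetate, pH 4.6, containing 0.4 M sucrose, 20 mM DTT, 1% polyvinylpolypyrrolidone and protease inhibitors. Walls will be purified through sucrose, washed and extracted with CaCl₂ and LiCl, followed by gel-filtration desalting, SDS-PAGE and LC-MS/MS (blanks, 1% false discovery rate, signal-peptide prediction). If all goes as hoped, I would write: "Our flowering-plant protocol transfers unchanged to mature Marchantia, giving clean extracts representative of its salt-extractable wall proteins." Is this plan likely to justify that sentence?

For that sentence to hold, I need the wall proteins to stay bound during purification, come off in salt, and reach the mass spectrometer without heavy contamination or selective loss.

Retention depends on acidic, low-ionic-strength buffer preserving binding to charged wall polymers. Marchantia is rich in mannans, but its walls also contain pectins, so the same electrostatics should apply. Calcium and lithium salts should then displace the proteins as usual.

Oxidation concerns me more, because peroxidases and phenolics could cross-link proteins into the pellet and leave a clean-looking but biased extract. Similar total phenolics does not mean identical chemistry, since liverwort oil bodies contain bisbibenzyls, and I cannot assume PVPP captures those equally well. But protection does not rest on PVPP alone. It also rests on DTT, so I need to know how much of that is reactive at pH 4.6. The working form is the thiolate, and with a pKa near 9.2 only about one molecule in 40,000 is ionized. My 20 mM therefore provides roughly 0.5 µM at any instant. The reserve is large, but it may act too slowly in wounded tissue full of oxidative enzymes, many attached to the very walls I am collecting.

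That calculation cannot tell me whether protection actually fails, since the same buffer serves for Brachypodium. Limited experimental evidence indicates that mature Marchantia extracts tend to turn dark brown or nearly black despite DTT, and that gel filtration leaves the colour behind. How many protein identifications this costs is uncertain, but I could not call such extracts clean or assume they were representative.

I would add 10 mM TCEP, which remains effective in acid, alongside the DTT and PVPP before blending, and readjust to pH 4.6. A small batch prepared with and without it should reveal the difference, with light brown being the realistic goal. The unchanged plan is unlikely to justify the sentence, so I would run and report the modified protocol.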